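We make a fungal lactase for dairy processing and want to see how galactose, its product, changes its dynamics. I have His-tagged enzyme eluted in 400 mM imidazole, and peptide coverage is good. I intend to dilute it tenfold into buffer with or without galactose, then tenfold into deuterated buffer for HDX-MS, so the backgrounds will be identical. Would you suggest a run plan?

Start with a thorough buffer exchange and an activity check. Your dilutions would leave 40 mM imidazole, then 4 mM, and identical backgrounds cancel only when free and bound enzyme respond alike. Imidazole can act on one state alone, although the evidence comes from a transporter and may not extend to lactase.

To find out, run free and galactose-bound enzyme, each clean and with imidazole added back at those levels, keeping pH equal. Report the clean bound-minus-free uptake difference. Use simple dilution in future only if the add-back difference agrees within replicate error.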